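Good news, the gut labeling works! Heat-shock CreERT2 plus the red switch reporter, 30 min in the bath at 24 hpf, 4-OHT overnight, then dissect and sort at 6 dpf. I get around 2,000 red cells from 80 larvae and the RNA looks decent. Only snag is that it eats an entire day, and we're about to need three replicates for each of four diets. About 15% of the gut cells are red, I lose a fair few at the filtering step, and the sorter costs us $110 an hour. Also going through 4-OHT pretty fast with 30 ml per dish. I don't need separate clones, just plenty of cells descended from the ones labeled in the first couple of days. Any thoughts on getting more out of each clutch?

I'd label more cells, since you don't need separate clones. Each shock supplies CreERT2 only briefly, so use many short pulses, as a few spaced ones may add little. At 24 hpf, put embryos singly in PCR tubes with 100 µl of 10 µM 4-OHT. Run 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heat off, refreshing the drug after cycle four. The gain in gut is uncertain, so compare red fraction and survival against your current protocol on one split clutch. Tubes save drug, as should about 10 ml per 40 embryos in smaller dishes.

For filtering losses, dissociate until no clumps remain, add DNase, pre-wet the 40 µm strainer with 1% BSA and rinse it afterward. For bulk RNA, sort straight into lysis buffer and freeze, running all four diets each session, one replicate per day.

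If your heat-shock driver labels the gut indiscriminately, red cells are largely a random sample of it, so whole dissected guts may answer the diet question without any sorting.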